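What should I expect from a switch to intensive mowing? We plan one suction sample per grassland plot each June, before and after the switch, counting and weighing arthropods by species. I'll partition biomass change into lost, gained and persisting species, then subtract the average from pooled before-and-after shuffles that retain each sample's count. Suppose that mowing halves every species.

Best answer: Your estimate of chance is made from both sides of the intervention. A baseline built that way can contain the intervention's effect, which then cancels on subtraction. Every shuffled "after" sample will still hold half as many animals, so expect an excess near zero. Mowing would look harmless despite removing half the biomass.

Get the baseline from inside each sample. Randomly deal its N individuals into halves A and B, drawing A's size from a Poisson distribution with mean N/2 and allowing neither to be empty. Partition the halves against each other in both directions, and call that year zero. Then compare before with after, A with A and B with B, so that controls and comparisons use the same material. Report biomass per half-sample, and look for departures from the year-zero values.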